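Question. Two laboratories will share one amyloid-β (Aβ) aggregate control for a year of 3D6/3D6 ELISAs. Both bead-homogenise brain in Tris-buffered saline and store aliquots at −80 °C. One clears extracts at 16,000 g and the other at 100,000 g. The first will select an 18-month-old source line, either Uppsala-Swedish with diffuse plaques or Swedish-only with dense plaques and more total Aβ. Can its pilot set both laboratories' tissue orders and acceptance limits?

Model answer. The plan carries a yield across two different cleanups. When a cleanup removes a form of the target that is commoner in some sources, changing its severity can change their order. Rinsing salt from soil minerals, for example, strips more carbon from some soils than others and so shifts comparisons between them.

Here the harder spin removes large aggregates that the gentler one retains. A line chosen at 16,000 g could leave the second laboratory short of material and failing its limits with a sound assay.

The pilot cannot serve both as it stands. Uppsala-Swedish brain can give more signal at 16,000 g despite less total Aβ, probably because homogenisation releases diffuse plaque material, yet give less at 100,000 g. Evidence is sparse, so titrate both lines at both forces. Then agree on one force, provisionally pairing 16,000 g with Uppsala-Swedish or 100,000 g with Swedish-only. Calculate orders from supernatant volume times usable dilution. Mix the pool while dispensing, and set limits only after checking that first and last aliquots agree and that the signal survives storage.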